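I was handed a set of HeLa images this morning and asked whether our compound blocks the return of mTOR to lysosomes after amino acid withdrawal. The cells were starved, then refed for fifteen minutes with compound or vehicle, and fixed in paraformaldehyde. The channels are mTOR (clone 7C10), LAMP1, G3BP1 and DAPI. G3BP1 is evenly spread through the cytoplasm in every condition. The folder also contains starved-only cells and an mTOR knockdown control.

A hasty count of bright mTOR spots could mistake lysosomes bunching together for increased recruitment, so I will measure against LAMP1.

Do I need more staining first? I would if these cells had stress granules and I had to say whether mTOR entered them. After arsenite, for example, 7C10 shows the lysosomal pool, while seeing the granule pool takes another antibody, such as sc-1549-R, on a parallel coverslip. But G3BP1 is diffuse throughout this set, so there is no sign of granules in which mTOR could be overlooked. My question also concerns only lysosomes. The existing 7C10 images are enough.

I will draw masks from LAMP1, subtract background, and divide mean mTOR intensity within each mask by that in the adjacent cytoplasm. I will check that knockdown removes the puncta and that refeeding with vehicle raises the ratio above the starved value. Then I can compare compound with vehicle and report the result as an effect on lysosomal mTOR recruitment.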